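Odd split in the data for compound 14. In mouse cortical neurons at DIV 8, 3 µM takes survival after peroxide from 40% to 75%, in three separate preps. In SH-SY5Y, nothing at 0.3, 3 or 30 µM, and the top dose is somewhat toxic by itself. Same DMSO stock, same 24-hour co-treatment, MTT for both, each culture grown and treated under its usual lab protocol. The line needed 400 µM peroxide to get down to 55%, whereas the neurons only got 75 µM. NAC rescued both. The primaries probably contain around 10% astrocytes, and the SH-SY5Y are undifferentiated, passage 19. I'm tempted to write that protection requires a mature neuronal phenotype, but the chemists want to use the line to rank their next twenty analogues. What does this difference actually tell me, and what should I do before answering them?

It tells you that 14 protects under one protocol, but not yet that maturity matters, because the medium presumably changed along with the cells. That's my first suspect: for some compounds, DMEM with serum can hide protection that even undifferentiated SH-SY5Y show in Neurobasal with antioxidant-free B27. NAC rescues in both, so it can't rule this out. The cause is uncertain, but pyruvate in DMEM consumes peroxide, which could contribute to the 400 µM requirement, and serum can bind your compound. Astrocyte-mediated protection, often through Nrf2, comes next, then maturity.

1. Compare the recipes, then treat SH-SY5Y in their usual medium and the neuronal medium side by side, switching one day beforehand. Include serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27 if your recipe differs. Retitrate peroxide from 25 to 400 µM in each and compare at matched killing.
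2. Test 1, 3 and 10 µM, since you may have skipped the window below toxicity. Include NAC, compound-only wells and 5 µM carnosic acid as a medium-sensitive reference, and confirm with LDH or cell counts in both models, as MTT also tracks metabolism.
3. If the line stays negative, try overnight pretreatment and cells differentiated for six days with 10 µM retinoic acid.
4. If it's still unexplained, suppress glia in the primaries with 1 to 2 µM AraC from about DIV 2. Losing protection would implicate astrocytes.

Ask the chemists for two or three weeks, because the line can't rank analogues until it detects the parent, and some compounds protect primaries yet fail in the line in either medium. If the swap works, screen in that medium and confirm the best in neurons. Otherwise, rank all twenty in primaries at three concentrations, with 14 on every plate.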